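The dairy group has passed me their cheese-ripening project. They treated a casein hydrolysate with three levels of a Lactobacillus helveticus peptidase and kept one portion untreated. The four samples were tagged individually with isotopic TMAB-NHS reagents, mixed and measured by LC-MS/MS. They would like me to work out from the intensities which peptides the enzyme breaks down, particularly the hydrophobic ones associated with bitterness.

What else could make a casein peptide fade? The tagging could. Contaminants in TMAB-NHS can put iodine on Tyr and His and a cyano group on Cys, and four separately made reagents need not do so equally. Caseins have little Cys, but Tyr and His will turn up often. With a simple ratio, I might credit the enzyme with debittering that was really a labeling reaction. If the untreated sample took the larger loss, I might overlook real breakdown.

So the central job is to set aside every peptide containing any of those three residues. I must include the normal-looking forms, because their peaks are the ones left short. Failing to find an iodinated partner does not clear them.

This is my order of work.

1. I search with TMAB on Lys and N-termini and unrestricted cleavage, since this is a hydrolysate. I allow oxidized Met, iodinated Tyr and His at +125.897 and +251.793 Da, and cyanylated Cys at +24.995 Da.

2. I check tag numbers against free amines, charges against sequences, and the main fragments against b and y ions.

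3. I remove the Cys, Tyr and His peptides before looking at which way anything changed.

4. I calculate 1 − treated/untreated for what remains. At the highest enzyme level, I call 60% or more good cleavage and 20–60% weak, provided the lower levels fit the trend. I list growing fragments separately.

5. I request a replicate with the tags swapped, to see whether losses stay with dose. I also ask for identical untreated hydrolysate under all four tags, so I can compare scatter in the removed and kept sets. Batches may differ, and I will loosen the rule only if the channels agree and side products are negligible.

My report must say that the omitted peptides are untested, so nobody concludes that they resist the enzyme. Bitter candidates containing Tyr can be ordered as synthetic peptides and assayed directly.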